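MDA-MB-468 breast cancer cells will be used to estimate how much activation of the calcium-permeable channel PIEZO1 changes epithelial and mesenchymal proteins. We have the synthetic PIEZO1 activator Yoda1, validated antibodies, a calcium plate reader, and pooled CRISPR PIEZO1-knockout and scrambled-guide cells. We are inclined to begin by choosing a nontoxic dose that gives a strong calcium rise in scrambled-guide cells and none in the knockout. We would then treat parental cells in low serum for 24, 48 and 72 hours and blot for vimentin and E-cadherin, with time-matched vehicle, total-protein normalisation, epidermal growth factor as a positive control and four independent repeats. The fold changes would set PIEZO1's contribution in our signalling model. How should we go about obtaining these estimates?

Yoda1 is a hydrophobic compound used at micromolar concentrations, where binding to other proteins is plausible. The calcium test would show that its calcium signal needs PIEZO1 over a few minutes. The blots, however, accumulate everything it does over 24 to 72 hours, several hundred times longer. An effect on a kinase or on protein turnover could leave both calcium and viability untouched, although findings are mixed on whether Yoda1's slow effects persist without PIEZO1, and often they do not.

How much could that distort the estimate? If vimentin doubled in parental cells but would also rise 1.5-fold without PIEZO1, the channel's share would be only about 1.3-fold, assuming the effects multiply. The model would receive a 100% increase in place of roughly 33%. Neither vehicle nor epidermal growth factor would reveal this, because neither exposes cells lacking the channel to the drug.

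Blot noise is a smaller concern. With about 20% variation, four repeats give a fold change with a standard error near 14%, enough to resolve a doubling, although repetition cannot remove a drug's side effects. Low serum and increasing density could shift both markers over three days, but time-matched vehicle accounts for most of that drift. Slow protein turnover also seems manageable, since even a one-day half-life allows nearly 90% of a sustained change to appear by 72 hours.

That leaves attribution, and the cells needed to settle it are already available. A knockout pool may retain some functional channels, but an absent calcium response suggests too few to spoil the comparison. Comparing two fold changes would raise the standard error to about 20%, a reasonable price for removing a potentially larger bias.

I would choose the dose as proposed, then run the whole protein time course in scrambled-guide and knockout cells side by side, each with Yoda1, vehicle and the positive control. Give the model the scrambled-guide fold change divided by the knockout fold change, with its uncertainty. I cannot say how large the PIEZO1-independent response will be, but I am confident that parental cells alone cannot separate it.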